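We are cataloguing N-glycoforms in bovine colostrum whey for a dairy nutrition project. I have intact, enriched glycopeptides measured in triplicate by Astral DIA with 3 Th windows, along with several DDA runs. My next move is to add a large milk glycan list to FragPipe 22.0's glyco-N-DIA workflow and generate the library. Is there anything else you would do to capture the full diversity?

I would run Byonic directly on the DIA data, with precursor mass and charge determined from MS1. Your milk list can improve identification, but the default exporter will still drop every composition lacking a UniMod identifier, regardless of how much DDA you collect.

In plasma, expect that loss to approach half. DIA-Umpire offers only around a quarter of the direct search's coverage, and MSFragger in DDA mode offers very little. Those estimates are tentative and may not transfer to whey.

1. Give Byonic your milk list and bovine proteins. Permit two precursors per scan at 10 ppm, with fragments at 20 ppm.
2. Accept repeatedly detected hits passing 1% FDR in each run.
3. Measure your own export retention by dividing unique peptide-glycan pairs in the library by those accepted from DDA, both overall and per composition. Disclose missing compositions alongside any library quantities.
4. Examine Y ions and isotope assignments for notable glycoforms, since peptide FDR does not validate glycans. Cattle also make NeuGc, so check its diagnostic oxonium ions.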